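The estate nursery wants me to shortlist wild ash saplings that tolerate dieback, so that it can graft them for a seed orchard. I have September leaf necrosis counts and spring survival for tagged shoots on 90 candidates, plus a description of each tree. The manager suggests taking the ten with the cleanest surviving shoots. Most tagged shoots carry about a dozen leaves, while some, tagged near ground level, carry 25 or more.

A straight ranking could send highly susceptible trees to the orchard. Those leafy shoots are probably collar sprouts, which can show little necrosis and survive well beneath a dying crown. I will confirm their origin, list shoots with more than 20 leaves separately, and rank candidates on ordinary branch shoots and crown condition. A clean sprout will earn no tree a place, because it does not demonstrate lasting resistance. The evidence behind that cutoff is thin, so I will check it by plotting both scores against leaf count.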